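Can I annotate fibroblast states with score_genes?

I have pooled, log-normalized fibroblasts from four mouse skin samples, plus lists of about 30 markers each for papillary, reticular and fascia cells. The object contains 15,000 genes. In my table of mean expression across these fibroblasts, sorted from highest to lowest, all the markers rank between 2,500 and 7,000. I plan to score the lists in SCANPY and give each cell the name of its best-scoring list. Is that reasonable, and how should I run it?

Best answer:

Yes, that is reasonable for these lists.

The time to worry is when related states are defined by very abundant transcripts. SCANPY picks controls from 25 expression bins, and the top bin is so wide that a marker can be far above or below its controls. Each list then gets a different baseline, and one can win regardless of cell identity. That is the problem that the expression-matched controls of Adjusted Neighborhood Scoring solve.

With 15,000 genes, though, your top bin holds roughly the first 600. Your markers start around rank 2,500, well down among the narrow bins, where genes already have similar means. The ordinary controls will match them well, so go ahead:

1. Keep all four samples in one object, so that every cell is scored against the same controls.
2. Make sure the function reads the full log-normalized matrix. If that is in `adata.X`, pass `use_raw=False`.
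3. Run `sc.tl.score_genes(adata, genes, score_name=name, use_raw=False)` once for each list, leaving the binning at its default.
4. Put the three score names in a list called `cols`, then run `adata.obs["state"] = adata.obs[cols].idxmax(axis=1)`.
5. Plot the three scores by cluster and by sample. Check that the labels agree with any known markers you left out of the lists.
6. If you have trusted labels for some cells, calculate balanced accuracy, which is the fraction correctly recovered for each state, averaged over states. Ten-fold cross-validated logistic regression on the same scores gives a useful comparison. If both do poorly, improve the lists, especially if they came from another dataset.

Save the numerical scores alongside the labels. A cell with two nearly tied scores may lie between states, and a single name will hide that. Also remember that every cell gets a winner, so look at the marker expression itself before claiming that all three populations are present.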